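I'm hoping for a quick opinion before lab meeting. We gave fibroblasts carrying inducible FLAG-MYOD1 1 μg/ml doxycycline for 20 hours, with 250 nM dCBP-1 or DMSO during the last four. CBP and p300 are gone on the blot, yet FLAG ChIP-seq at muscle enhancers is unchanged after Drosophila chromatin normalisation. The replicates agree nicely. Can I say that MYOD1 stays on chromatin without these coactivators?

Not yet, because your treated cells may contain more MYOD1. A few hours of this degrader can increase expression from a doxycycline-driven construct, and 50% more protein could cancel a one-third drop in binding. Fly chromatin cannot adjust for that. How widely this happens is unknown, so quantify nuclear FLAG in both conditions at your usual harvest time. If it differs, adjust doxycycline in the dCBP-1 arm until the bands match, then redo the ChIP, rechecking FLAG and depletion in that batch. Signal that survives would support your claim for that four-hour window.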